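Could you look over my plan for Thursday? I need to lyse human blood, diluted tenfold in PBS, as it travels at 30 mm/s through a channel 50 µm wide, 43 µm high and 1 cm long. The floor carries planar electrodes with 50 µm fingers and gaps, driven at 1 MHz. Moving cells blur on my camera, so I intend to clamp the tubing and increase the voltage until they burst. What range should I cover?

Leave the clamp off and start at 20 Vpp. In this geometry, expect that to give visually complete lysis up to roughly 50 mm/s.

Clamping could make a good chip look dead, because resting red cells can settle on the electrode centres and stay whole. That rests on only a passing observation, and the probable reason is that negative dielectrophoresis pushes them away from the strong edge fields.

1. Frame the widened inlet and outlet together, where cells move more slowly, and film at 30 frames per second.
2. Pump unpowered for 10 seconds and confirm that intact cells exit.
3. Switch on and allow about 20 seconds for cells to vanish from the outlet while still entering the inlet.
4. Keep the outlet well below 55 °C, using a calibrated sensor, since heat alone ruptures cells there.
5. Switch off, check that cells return, and let the chip cool.

Repeat at neighbouring voltages and speeds, remembering that faster flow needs more voltage. Adopt a setting that reliably clears the outlet at 30 mm/s.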